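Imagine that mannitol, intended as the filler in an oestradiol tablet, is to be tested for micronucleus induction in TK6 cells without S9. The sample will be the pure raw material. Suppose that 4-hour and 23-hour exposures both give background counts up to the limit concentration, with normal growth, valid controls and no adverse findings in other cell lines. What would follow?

Micronuclei appear only after division, so background counts are informative when exposed cells have divided and nothing suggests a later effect. Oestradiol is an exception to the usual reading: TK6 cells are negative after 4 or 23 hours but positive after 48.

These cultures, however, receive only mannitol. They divide normally, and nothing hints at a delay, so the usual inference holds. Adding a 48-hour arm would bring an unknown risk of misleading positives without a specific question to answer. Report the mannitol as negative without S9 on the standard schedules.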